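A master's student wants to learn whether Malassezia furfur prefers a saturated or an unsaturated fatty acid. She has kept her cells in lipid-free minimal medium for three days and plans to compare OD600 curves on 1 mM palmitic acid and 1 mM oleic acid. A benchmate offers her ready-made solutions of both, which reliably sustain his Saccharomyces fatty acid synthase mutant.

**What must she ask before accepting the solutions?**

She must ask which detergent they contain. Brij-58 serves his mutant but gives no growth of starved M. furfur with either acid, and lowering its concentration is no remedy. She should dissolve each acid at 10 mM in warm 10% Tergitol NP-40, filter, and dilute tenfold into the cultures. With shaking at 33°C, the two acids should then give good, comparable growth over 72 hours.

**Would slight growth of unstarved cells show that Brij-58 is adequate?**

It would not, because cells can bring along lipid from rich medium or from Tween used to suspend them. Suspending in water and starving beforehand help tie growth to the added acid.

**Which controls make her curves interpretable?**

Cells in 1% Tergitol alone should not grow, while cells returned to Dixon medium should recover in about a day. Recovery without growth on palmitate points first to the carrier. Each supplement also needs a cell-free blank. Because the evidence covers a single strain of this species, she should initially compare carriers with and without palmitate.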